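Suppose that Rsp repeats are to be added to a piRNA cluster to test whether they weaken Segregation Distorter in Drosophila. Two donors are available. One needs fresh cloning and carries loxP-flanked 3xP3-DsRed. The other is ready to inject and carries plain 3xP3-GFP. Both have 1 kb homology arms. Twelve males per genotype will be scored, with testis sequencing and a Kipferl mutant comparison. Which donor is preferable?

Both introduce a strong promoter into heterochromatin, but only one allows it to be withdrawn easily. Such promoters may change the fate of surrounding transcripts, yielding RNA that is detectable but inert. With the GFP donor, undiminished drive could thus be mistaken for proof that Rsp RNAs do nothing.

A resident marker can mask suppression even when overexpression is verified. The evidence comes from one cluster, but the precaution is cheap, so choose the first donor. Excise DsRed with Cre, outcross Cre, confirm the structure by PCR, and test this allele against matched parental and marked chromosomes before accepting a null. Corroborate by raising RNAs from native Rsp, admitting the Kipferl comparison only if replicated sequencing shows increased small RNAs in testes of that genotype.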